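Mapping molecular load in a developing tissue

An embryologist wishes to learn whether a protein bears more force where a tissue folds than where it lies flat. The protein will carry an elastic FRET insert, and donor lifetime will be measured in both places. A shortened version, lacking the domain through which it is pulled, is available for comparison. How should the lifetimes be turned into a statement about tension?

Truncated controls usually read shorter than their sensors, but cannot be assumed to mark zero force. In mouse limb bud, NEMP1 and nesprin-2G sensors read shorter than their controls and still shorten on relaxation.

Compare sensor and control means with vehicle and a relaxing drug, confirm matching localisation and a regionally steady control, and include a donor-only reference. For a new sensor, expect a shorter, unchanging control that the relaxed sensor moves towards, and accept the baseline on that result. Until then, report only the fold-versus-flat difference within a sensor that responds while its control does not.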